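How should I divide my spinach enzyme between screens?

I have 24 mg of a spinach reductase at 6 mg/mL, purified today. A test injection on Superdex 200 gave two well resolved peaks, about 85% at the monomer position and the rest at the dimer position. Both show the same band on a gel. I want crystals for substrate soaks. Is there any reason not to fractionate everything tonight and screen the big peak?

Keep a third to a half of it off the column. Today's ratio may be far from equilibrium, and a few days in the fridge can turn a minor dimer into the main species.

Fractionate the rest, discard the valley, and set trays from each peak tonight as supply allows. Leave the reserve undiluted at 4 °C, because dilution favours monomer. Inject the same volume daily for at least three days and calculate dimer area / (monomer area + dimer area). When that levels off, fractionate the reserve. Go sooner if the void peak grows or recovery drops, and check for clipping and disulfide links on reducing and nonreducing gels. If the ratio never moves, ageing offers nothing.

Have plates waiting so that both pools go straight into identical screens at equal mg/mL and temperature. Keep them apart even if reruns show that each regenerates the other. Possibly only one will crystallize, and only while fresh, so flash-freeze leftovers at once.

The evidence for this is limited, so let your own time course and trays decide which species to pursue.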